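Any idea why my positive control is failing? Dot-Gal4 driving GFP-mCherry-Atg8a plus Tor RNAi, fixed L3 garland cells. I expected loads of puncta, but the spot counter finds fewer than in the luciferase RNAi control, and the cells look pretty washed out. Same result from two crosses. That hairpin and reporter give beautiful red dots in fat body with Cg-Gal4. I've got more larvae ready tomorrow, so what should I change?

My best bet is that the Tor knockdown is working but leaving too little reporter for the counter to detect. Garland cells are very lysosomally active and seem to consume the reporter so fast that extra autophagy makes them dimmer, without the big dots you see in fat body. Tomorrow, change the readout to whole-cell GFP and score a decrease as more autophagy. Results vary between labs, so check the direction by adding Atg5 RNAi to your next crosses, which should raise GFP.

Take about six larvae per genotype and fix as usual. Use identical, unsaturated settings that keep the dimmest cells above background. Outline cells in a consistent plane, measure mean background-subtracted GFP, average per larva and divide by the luciferase mean. Avoid red counts and mCherry/GFP ratios, since cleaved mCherry may linger and aggregate.

Image another six live. Dissect in Schneider's medium, leave the cells on the proventriculus, mount with a spacer and image within 20 minutes. Look at the raw channels separately for these other possibilities:

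1. Fixation is spoiling the vesicles. If they are clear live but ragged or empty after fixing, stay live, or try fresh 4% methanol-free formaldehyde for 20 minutes, with no detergent and same-day imaging.

2. The counter is missing large or crowded structures. Overlay its detections on five cells, since fat body size limits may not transfer.

3. Prolonged knockdown has left the cells small or sick. Check cell size and nuclei, and if they look abnormal, next time use Gal80ts to restrict knockdown to the last two days or so.

With spare larvae, stain live with 100 nM LysoTracker Deep Red for five minutes. Acidic vacuoles containing mCherry support lysosomal delivery, but LysoTracker alone won't show autophagy in such endocytic cells.

Low Tor also reduces protein synthesis, so check that plain GFP under Dot-Gal4 doesn't dim too. If it's still ambiguous, incubate both genotypes for two to three hours with 200 nM bafilomycin A1 or vehicle and look for greater recovery of GFP with Tor RNAi, or look for autolysosomes by EM.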